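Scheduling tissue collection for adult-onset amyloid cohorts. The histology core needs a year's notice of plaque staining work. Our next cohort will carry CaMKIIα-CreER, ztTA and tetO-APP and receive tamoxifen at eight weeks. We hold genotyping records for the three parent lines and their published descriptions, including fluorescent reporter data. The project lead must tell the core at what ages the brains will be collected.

1. Budget for no added APP from this cross, and therefore no plaques. Despite its strong CAG promoter and good reporter performance, ztTA can fail outright with neuronal CreER and tetO-APP.
2. Start breeding with ROSA-LNL-tTA, which should bring total APP to two to three times endogenous. This preference rests on one laboratory's experience, so confirm it here.
3. Harvest about four induced triples two weeks after tamoxifen. Include similar numbers of untreated triples to reveal leak, plus nontransgenic, responder-only and converter-plus-responder controls.
4. Blot with human-specific 6E10 beside a positive lysate, because a correct genotype does not guarantee protein.
5. Quantify total APP with Y188. Divide each APP/GAPDH ratio by the nontransgenic mean ratio. A value of 1 means nothing was added.
6. Book histology only once you know the level. Plaques within a year typically need five- to tenfold expression, depending on the mutations, so even the working converter may require longer aging or a different model.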